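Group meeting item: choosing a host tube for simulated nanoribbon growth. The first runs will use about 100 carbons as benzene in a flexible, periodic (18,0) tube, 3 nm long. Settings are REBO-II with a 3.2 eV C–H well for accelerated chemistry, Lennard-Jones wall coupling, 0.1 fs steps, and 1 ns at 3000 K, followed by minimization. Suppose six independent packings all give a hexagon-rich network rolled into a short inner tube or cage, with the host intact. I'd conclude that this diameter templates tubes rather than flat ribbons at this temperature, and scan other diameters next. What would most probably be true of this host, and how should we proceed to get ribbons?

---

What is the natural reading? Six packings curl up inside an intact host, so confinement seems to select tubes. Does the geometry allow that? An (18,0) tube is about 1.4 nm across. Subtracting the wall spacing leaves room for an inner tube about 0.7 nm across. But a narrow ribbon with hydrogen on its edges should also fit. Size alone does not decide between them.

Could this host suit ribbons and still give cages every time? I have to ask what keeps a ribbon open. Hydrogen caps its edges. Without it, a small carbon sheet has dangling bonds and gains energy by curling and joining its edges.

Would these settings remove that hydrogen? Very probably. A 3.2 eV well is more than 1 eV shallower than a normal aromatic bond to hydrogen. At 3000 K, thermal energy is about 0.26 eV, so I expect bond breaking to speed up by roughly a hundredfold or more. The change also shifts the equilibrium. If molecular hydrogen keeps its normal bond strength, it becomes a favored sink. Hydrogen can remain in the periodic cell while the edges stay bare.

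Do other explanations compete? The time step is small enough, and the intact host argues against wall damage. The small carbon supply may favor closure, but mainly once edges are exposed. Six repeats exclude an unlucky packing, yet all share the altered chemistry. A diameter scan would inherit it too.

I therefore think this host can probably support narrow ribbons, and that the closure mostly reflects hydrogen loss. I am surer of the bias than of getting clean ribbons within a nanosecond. How far back should the well go? Not all the way. At normal strength, benzene would keep its hydrogen and fail to fuse in the time available. If you only wanted fused carbon, stripping it quickly would be fine. But you want an open ribbon, so some hydrogen must leave while the rest stays on the edges.

Can I calculate the right depth? No, that part is a finding from simulation experiments, and the evidence is limited. Under these conditions, ribbons form only at about 3.7 to 4.0 eV, and shallower wells such as yours favor cages and inner tubes. The working recipe starts from standard REBO-II and raises only the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹. That gives about 3.8 eV.

Will one value be enough? Perhaps not, since the window is narrow and varies with the precursor. I would keep benzene, the (18,0) host and 1 ns at 3000 K, retain all hydrogen, and scan the exponent from 1.50 to 1.57 in steps of 0.01 with several packings.

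What counts as success? Look for many hexagons, guest atoms averaging within about 0.8 Å of their best-fit plane, and roughly 0.3 bound hydrogens per carbon. Unfused fragments call for a higher exponent, and bare, curled edges for a lower one. Other diameters can wait.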